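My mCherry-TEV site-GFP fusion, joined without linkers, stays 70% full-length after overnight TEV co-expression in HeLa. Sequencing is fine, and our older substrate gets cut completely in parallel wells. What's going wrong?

Most likely the site is sterically blocked. TEV needs its recognition sequence in an extended conformation, and two fluorescent protein barrels joined directly to it leave little room. Complete cutting of your older substrate shows that the protease and conditions are fine.

I'd reclone with ENLYFQG followed by a charged spacer of about ten residues, such as a FLAG tag, before GFP. The benefit may come from distance, charge or both. Put five to ten glycine and serine residues on the mCherry side, and make a version with two tandem sites at the same time. Alternatively, copy the site and its flanking residues from the older substrate. While doing that, compare the residue immediately after the cut, since glycine or serine works best and proline essentially blocks cleavage. Don't let GFP's starting methionine take that position, because although tolerated in vitro, it can nearly abolish cutting of a crowded site in cells.

The other realistic causes are that the new fusion is expressed much more strongly and outruns the protease, or that it sits in aggregates or another compartment. Look at the fluorescence, which should be diffuse, and try a transfection with fivefold less substrate plasmid and the same amount of TEV plasmid. If cleavage approaches completion, expression was the limit. If you have purified TEV, treat lysates containing similar amounts of each substrate for an hour or two at 30 °C, keeping the enzyme limiting so that it doesn't mask a slow site. Resistance of only the new fusion points to the junction.

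Score cleavage with an anti-GFP blot, because mCherry partly breaks at its chromophore when boiled, giving extra bands that can be mistaken for TEV products.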